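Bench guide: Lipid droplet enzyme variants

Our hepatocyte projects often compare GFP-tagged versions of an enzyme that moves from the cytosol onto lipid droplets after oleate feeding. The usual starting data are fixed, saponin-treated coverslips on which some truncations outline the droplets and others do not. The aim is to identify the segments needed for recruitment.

Saponin can release this enzyme's soluble pool, making feeble recruitment look normal even alongside diffuse variants. Processing can also strip real rings.

1. Image live at matched, near-native expression, so cytosol is retained.
2. Mask droplets and their rims using an independent marker, to avoid bias.
3. Calculate 100 × masked GFP / whole-cell GFP from unsaturated, background-subtracted sums. Compare with wild type before judging any segment, because rings alone don't measure efficiency.
4. Reimage each variant after processing, since evidence is mixed and effects differ between proteins.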